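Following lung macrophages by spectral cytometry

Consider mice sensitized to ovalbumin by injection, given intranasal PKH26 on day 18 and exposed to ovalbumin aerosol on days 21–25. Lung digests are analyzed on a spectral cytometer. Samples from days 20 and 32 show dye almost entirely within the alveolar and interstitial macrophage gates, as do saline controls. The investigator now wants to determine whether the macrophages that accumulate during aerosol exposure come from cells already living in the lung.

The essential next step is to test dye specificity in allergen-exposed mice while challenges are under way. Dendritic cells can become transiently labeled then, leaving baseline, saline and endpoint samples clean. Any that enter a macrophage gate inflate the resident contribution. Spectral unmixing cannot correct this, because the dye really is in those cells.

1. Assign three or four labeled mice per treatment, allergen or saline, to each harvest. Include an allergen-exposed mouse without dye to establish autofluorescence and thresholds.

2. Sample when macrophage turnover should be greatest. Here, day 22 and day 25 or 26 are reasonable. The peak of uptake is not established, so one negative day is inconclusive. Keep the panel identical throughout.

3. Identify dendritic cells before viewing PKH26. They share CD11c, CD11b and MHCII with interstitial macrophages, so separate them using CD64 and MerTK, or their low CD68. Also gate both macrophage compartments, monocytes, eosinophils and neutrophils. The last three can remain negative while dendritic cells acquire dye.

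4. Report each population's labeled count and labeled fraction, meaning positive cells divided by all cells in that gate. Dendritic cell numbers can fall during challenge, so either measure alone can mislead.

5. Use day 20 to measure starting efficiency in each macrophage compartment. Roughly four fifths of either may be labeled, and interstitial labeling does not mean failed delivery. Include Siglec-F to check for alveolar contamination.

6. Compare later samples with that baseline. Rising numbers at a stable labeled fraction suggest local proliferation, which Ki67 can corroborate. A falling fraction suggests recruitment or dye dilution.

Accept specificity if non-macrophage populations stay near control levels during challenge. Otherwise, confirm the macrophage result with stricter dendritic cell exclusion, and do not infer residency from dye alone. Evidence for this uptake is limited and engulfment is only a proposed explanation, so measure its extent in your own model.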